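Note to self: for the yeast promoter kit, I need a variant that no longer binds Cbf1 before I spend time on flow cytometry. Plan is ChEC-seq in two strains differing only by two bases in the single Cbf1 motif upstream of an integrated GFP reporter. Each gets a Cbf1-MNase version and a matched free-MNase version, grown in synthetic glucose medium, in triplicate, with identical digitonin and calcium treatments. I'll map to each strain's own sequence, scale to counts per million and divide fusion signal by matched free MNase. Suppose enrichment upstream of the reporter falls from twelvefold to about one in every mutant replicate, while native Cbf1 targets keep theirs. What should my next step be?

You have changed two bases in the only Cbf1 motif upstream of the reporter, and enrichment there has dropped from twelvefold to background in all three replicates. The question is whether anything other than lost binding could plausibly give that pattern.

MNase has sequence preferences and favors open DNA, so the mutation might alter cutting directly or let a nucleosome cover the site. But each allele has its own free-MNase control, which experiences the same sequence and essentially the same chromatin. Dividing by it should remove most of that effect, leaving little room for a twelvefold artifact.

Could mutant reads be failing to align? You mapped each strain to its own sequence, and any remaining mapping loss should affect fusion and control alike. Could the fusion be inactive, or the digitonin and calcium treatment have failed? Then native Cbf1 targets would have lost their enrichment too, and they have kept it. Those same targets argue against a distortion from scaling to counts per million, since one altered promoter should barely move the library total.

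There remains the limit of detection. A ratio near one cannot exclude rare or fleeting contacts, so the fair description is that binding is undetectable in synthetic glucose medium. For a promoter kit, that is the property you need. A gel shift or chromatin immunoprecipitation would bring its own detection limit and would be unlikely to change your choice of variant.

What you do not yet know is how the mutation affects expression. Cbf1 can influence both nucleosome positioning and the recruitment of other factors, so the size and even the direction of the change depend on the promoter. More binding measurements will not answer that.

Accept the variant and go on to flow cytometry, comparing the two promoters in independent cultures grown in the same synthetic glucose medium. Use the reporter strains without MNase, so that the tag cannot influence expression, and include a GFP-free strain to measure autofluorescence. I am quite confident that you have removed meaningful Cbf1 binding at this site under these conditions.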